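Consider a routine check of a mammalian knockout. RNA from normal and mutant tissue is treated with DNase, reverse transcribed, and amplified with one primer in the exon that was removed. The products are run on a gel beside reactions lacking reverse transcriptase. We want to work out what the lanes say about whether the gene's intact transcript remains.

PCR amplifies any template with both primer sites, and their spacing sets the product's length. Call the parental cDNA P. Spliced mRNAs sometimes reinsert into the genome, and recent retrocopies preserve the sites, spacing and exon junctions. Call cDNA from such copies R, and their contaminating genomic DNA G. The template for the band is then P + R + G.

DNase removes G, and the no-RT lane checks only G. Deletion removes P. A perfect knockout with clean controls therefore leaves R, so predicting an empty lane assumes that R = 0.

The first step follows directly: search genome assemblies with the spliced sequence for intronless copies that match the primers. If one exists, only sequence differences can separate P from R. Align them and choose an enzyme that cuts P alone. Wild-type tissue expressing both gives fragments plus an uncut band, whereas a null gives only the uncut band.

Incomplete digestion and heteroduplexes also leave uncut material, so digest pure parental product as a control and sequence several knockout clones. Endpoint band intensity does not establish how abundant R is. Finally, exon-skipped transcripts never enter this sum, so detecting them requires primers outside the deletion.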